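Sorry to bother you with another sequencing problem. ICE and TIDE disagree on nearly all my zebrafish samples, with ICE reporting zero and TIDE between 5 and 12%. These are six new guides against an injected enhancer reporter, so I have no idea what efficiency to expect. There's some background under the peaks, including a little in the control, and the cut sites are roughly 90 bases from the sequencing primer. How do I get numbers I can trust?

I'd deep-sequence the amplicons, because both results probably mean that editing is below what your traces can resolve. TIDE can fit background as small indels, while ICE often reports zero for weak signals.

1. Check the noise floor by analysing one control against an independently amplified control. If TIDE gives 5 to 12% there too, your numbers are noise. Real editing produces mixed peaks that begin near the cut.
2. Suspect the plasmid before the guides, since unedited cytoplasmic copies can swamp edited nuclear ones, even in washed embryos. Use 10 pg and inject RNP separately at twice your genomic dose. At 24 hours, homogenize dechorionated embryos on ice and pellet the nuclei twice through 1 M sucrose before extracting DNA. The gain is uncertain, so compare with whole lysate. DpnI digestion of purified DNA can also remove unreplicated input, if the amplicon contains a site.
3. Improve the traces by sequencing a clean, single band with a primer 150 to 250 bases from the cut. Ninety leaves little good sequence for alignment. With clean traces, prefer TIDE for weak editing.

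For the final numbers, aim for 10,000 reads across a roughly 250 bp amplicon, use three embryo pools per guide plus reporter-only controls, and analyse with CRISPResso2. Include a proven genomic guide to check your injections.

If all six remain low, test them on a Tol2-integrated reporter before redesigning. And if the enhancer is from zebrafish, amplify the native locus from your existing DNA with primers outside the cloned fragment, as that may give you the answer straight away.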